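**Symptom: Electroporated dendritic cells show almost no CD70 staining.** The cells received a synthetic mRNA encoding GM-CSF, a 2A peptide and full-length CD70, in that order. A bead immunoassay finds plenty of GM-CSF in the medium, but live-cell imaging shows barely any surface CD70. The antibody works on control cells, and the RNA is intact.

Remake the template with CD70 first, keeping its signal anchor, adding no signal peptide and removing its stop codon. Follow it with 2A, then GM-CSF with its own signal peptide and a stop.

CD70 is a type II membrane protein, and placing one behind a secreted protein can nearly abolish display while sparing secretion. That risk usually deserves more weight than the 2A remnant left on its extracellular end. Evidence comes from another pair, so confirm by measuring both products from both orders alongside separate mRNAs.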